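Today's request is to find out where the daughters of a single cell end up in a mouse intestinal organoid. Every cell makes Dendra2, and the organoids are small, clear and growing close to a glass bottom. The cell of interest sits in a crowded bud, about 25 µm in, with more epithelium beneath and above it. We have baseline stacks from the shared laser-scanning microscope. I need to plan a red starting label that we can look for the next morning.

Any extra red cell would pass for a daughter, which rules out 405 nm, since it marks cells along the beam path. I'll use primed conversion, where red light converts a short-lived state made by blue. I needn't add hardware to split the beams. What I need is the NA 1.30 silicone lens, the fastest scan, and both lines together, with 3 µW at 473 nm and 1.5 mW at 635 nm. Gels suggest an axial spread of 4–8 µm. For organoids that is an assumption, so I'll take a stack immediately afterward.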